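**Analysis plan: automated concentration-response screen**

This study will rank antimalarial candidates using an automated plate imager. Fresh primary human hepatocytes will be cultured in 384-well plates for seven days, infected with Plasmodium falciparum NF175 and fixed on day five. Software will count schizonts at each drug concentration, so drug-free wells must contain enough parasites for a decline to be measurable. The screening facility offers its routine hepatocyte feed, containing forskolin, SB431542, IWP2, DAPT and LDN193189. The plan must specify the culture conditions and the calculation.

**Rationale.** Every curve depends on the control counts, which makes the medium the first decision. In primary human hepatocytes infected after about a week, the facility's five-compound cocktail poorly supports schizont number and size. This is so despite its value for hepatocyte maintenance and the separate benefits of IWP2, SB431542 and DAPT. Sparse controls would make partial inhibition harder to distinguish from counting noise.

**Procedure.**

1. The base will be serum-free Williams' E with B27.
2. Because the endpoint is a count, the sole additive will be 10 µM SB431542, a working concentration that is not an established optimum. DAPT at 5 µM would also suit counting, whereas IWP2 at 0.5 µM would suit a screen of size or maturation.
3. Treatment will start the day after plating, with daily medium changes.
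4. Treatment will pause for a three-hour inoculation in medium containing 10% heat-inactivated human serum.
5. Wells will then return to B27 medium with SB431542, plus the candidate drug or matched solvent, and daily changes will continue.
6. On day five after infection, the imager will record schizont number and size in every well using the same settings.
7. Percent inhibition will be calculated as 100 × (1 − treated count ÷ mean solvent-control count) within each plate. Candidates will be ranked by the fitted concentration giving half-maximal inhibition.

**If the facility requires a mixture.** That mixture will first be run beside SB431542 alone, with the same hepatocyte donor, parasite batch and solvent. Day-five size and number per well will show whether it costs the assay anything. This also applies to a pair or trio of the helpful compounds, whose performance together is not established.

**Decision.** Absent such a requirement, the dispenser will be loaded with B27 medium containing SB431542 for the entire screen.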